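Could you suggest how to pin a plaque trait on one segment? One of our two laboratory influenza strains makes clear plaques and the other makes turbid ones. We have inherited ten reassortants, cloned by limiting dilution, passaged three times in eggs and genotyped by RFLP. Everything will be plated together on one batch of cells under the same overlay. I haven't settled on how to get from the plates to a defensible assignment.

Plaque appearance is notoriously sensitive to cells and overlay, but your side-by-side plating takes care of that. I would look harder at the inherited genotypes, since you will be explaining the behaviour of a whole population from a handful of diagnostic sites. Such shorthand tends to make a stock look more uniform, and more like its ancestors, than it is.

With only ten reassortants, one misdescribed stock could decide the answer. If its turbid plaques come from an unrecorded segment version or a new mutation, it could appear to rule out the true segment or support a bystander.

Reassortants with this history can contain both parents' versions of a segment, even at the 15–25% or so that Sanger sequencing needs. Probably several particles enter the same culture at cloning, and the digest then misses a faint or poorly amplified product. Amino acid differences from the parents are common too. Whether either affects your plaques has to be tested.

Start by sequencing every segment of the exact passages you will plate, along with your two parental stocks. Examine the chromatograms themselves, because a consensus can conceal a run of double peaks, and tabulate the substitutions. Next, pick several well-separated plaques from each stock, including both appearances if you see them. Purify, genotype and replate these. Siblings that disagree suggest a mixture, while siblings that agree may still share a mutation, so compare independent isolates and the reciprocal combination if you have it. Until the trait follows one segment through those clones, report that the detected genotypes implicate it, with mixture and additional mutations unexcluded.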